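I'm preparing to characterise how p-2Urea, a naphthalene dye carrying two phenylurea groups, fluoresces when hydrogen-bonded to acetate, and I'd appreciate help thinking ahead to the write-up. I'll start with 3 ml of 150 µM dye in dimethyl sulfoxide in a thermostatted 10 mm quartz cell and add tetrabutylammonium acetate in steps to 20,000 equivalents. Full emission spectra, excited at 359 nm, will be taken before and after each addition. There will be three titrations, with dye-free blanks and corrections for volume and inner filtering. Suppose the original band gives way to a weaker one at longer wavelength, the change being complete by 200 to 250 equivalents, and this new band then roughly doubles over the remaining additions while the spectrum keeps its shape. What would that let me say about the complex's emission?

Binding appears complete by roughly 30 to 40 mM acetate, so the later doubling isn't more complex forming. Could concentrated salt be releasing the brighter free dye? That would restore the original band, so the unchanged spectral shape rules it out.

By 20,000 equivalents, you have added about 2.7 g of salt to 3 ml, making a much more viscous, ionic medium that could plausibly slow nonradiative decay. If absorptivity at 359 nm is unchanged, the corrected doubling means a doubled quantum yield.

You could say that the complex gives weaker, red-shifted emission, and that this same emission becomes about twice as strong in concentrated tetrabutylammonium acetate, most likely through the changed surroundings.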